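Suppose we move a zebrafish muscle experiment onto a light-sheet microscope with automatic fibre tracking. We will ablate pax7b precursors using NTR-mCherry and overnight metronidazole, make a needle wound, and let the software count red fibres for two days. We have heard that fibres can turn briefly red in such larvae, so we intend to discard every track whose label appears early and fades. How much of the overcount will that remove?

Notice that the tracks must begin before wounding, because many superficial fibres are already red. As for how much error goes, that is unknown. The brief reddening does occur in ablated, wounded larvae, but its extent and duration are uncertain, and the exclusion is workable without having a known accuracy. Ablation leaves so few new red fibres that even a handful matter. So count lasting label gained after the first few hours, taking the expected timing from vehicle larvae. List fading tracks separately, and report totals with and without them, claiming no percentage of error removed.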